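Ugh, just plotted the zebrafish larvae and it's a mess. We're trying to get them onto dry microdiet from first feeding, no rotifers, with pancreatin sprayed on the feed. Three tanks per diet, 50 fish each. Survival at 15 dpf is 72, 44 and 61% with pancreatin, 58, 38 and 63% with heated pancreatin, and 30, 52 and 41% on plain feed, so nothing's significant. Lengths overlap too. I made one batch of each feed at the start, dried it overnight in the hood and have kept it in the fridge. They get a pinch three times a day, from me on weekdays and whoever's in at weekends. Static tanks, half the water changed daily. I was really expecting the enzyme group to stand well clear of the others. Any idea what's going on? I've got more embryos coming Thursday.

Most likely tank noise is swamping any effect. Your means are 59, 53 and 41%, but tanks on one diet differ by over 20 points. I'd suspect the pinches first, since uneven feeding both starves larvae and fouls static water. The pancreatin may also have lost activity or be leaching out.

Before Thursday, assay protease in stored feed, freshly sprayed feed and fresh feed soaked for five minutes. If storage is the problem, freeze daily aliquots. If soaking is, add a gelatin binder.

Then mix the clutches across six tanks of 25 per diet at the same density, pre-weigh rations, siphon daily and check ammonia. That will still only detect gaps of about 20 points, and heated pancreatin may help as food, so active enzyme may never stand well clear.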